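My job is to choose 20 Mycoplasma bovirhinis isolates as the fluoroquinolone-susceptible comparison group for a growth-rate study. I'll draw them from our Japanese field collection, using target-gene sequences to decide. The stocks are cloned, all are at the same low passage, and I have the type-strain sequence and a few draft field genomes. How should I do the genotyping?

Unequal adaptation to culture is the usual objection to comparing growth, but matched low passages answer it.

I notice instead that entry to this group depends on not finding something. A negative covers only the forms that my method can recognise, and everything else gets scored as absent by default. Counts of bridges between fetal mouse germ cells go wrong this way, because young bridges haven't yet accumulated the marker TEX14 and so are left out.

If I took primers from the type strain, ordinary parC would be my labelled bridge, and any divergent copy the unlabelled one. Mutants would slip into the comparison group and could blur a real growth difference.

That risk is concrete here. Most surveyed Japanese isolates possess parC′, and it is often the sole site of the Ser80 substitution, while parC next to it reads as perfectly normal. Nor can I rely on gyrA alone, since nearly all such isolates have a change there.

So I'll search the drafts with ParC by tblastn, using genetic code 4, and keep the hits near 76% identity. If none appears, I'll sequence an isolate with a high inhibitory concentration but wild-type parC. Then I'll amplify gyrA, parC and parC′ separately from every candidate. A GyrA Ser83 change plus Ser80 in either homolog marks predicted low susceptibility. I'll admit an isolate only if every homolog present is wild type, and confirm my selections by measuring their enrofloxacin inhibitory concentrations.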